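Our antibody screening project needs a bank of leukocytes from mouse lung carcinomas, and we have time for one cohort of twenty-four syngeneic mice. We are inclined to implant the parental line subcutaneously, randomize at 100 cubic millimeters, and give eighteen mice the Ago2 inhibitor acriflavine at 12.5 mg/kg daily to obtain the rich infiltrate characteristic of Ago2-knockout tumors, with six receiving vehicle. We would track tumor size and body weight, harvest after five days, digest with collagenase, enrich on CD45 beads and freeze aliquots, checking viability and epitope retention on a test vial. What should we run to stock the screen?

We are expecting acriflavine to reproduce a knockout, so how did the knockout get its infiltrate? Presumably Ago2 was missing only from the cancer cells, from implantation onward, while a normal immune system had weeks to respond. We would be inhibiting it partially, for five days, in an established tumor, and dosing the leukocytes too. Acriflavine also inhibits HIF and intercalates into DNA, so it could reduce myeloid recruitment and lymphocyte proliferation. We can't be sure of the net effect, since results on infiltration differ from lab to lab, but we would be staking eighteen mice on a treatment that might give us smaller tumors and fewer cells. Size and body weight wouldn't tell us whether infiltration had improved.

Then there is what the drug could leave behind. Acriflavine is a fluorescent dye, and any retained in the cells could raise green background in a flow screen. We could probably work around that, but altered surface antigen expression would be frozen into most of the bank.

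Do we need extra infiltration at all? Subcutaneous mouse lung carcinomas usually contain plenty of leukocytes, although myeloid cells tend to dominate, and our stated need is simply tumor leukocytes. More tissue is a surer source of those than five days of drug. Knockout cells might supply more T cells, but we would need a validated line in hand, and its tumors could grow poorly. Collagenase and freezing worry us less, because the test vial already checks for that damage.

So we'll drop acriflavine, which also removes the need for a vehicle arm, and implant the parental line in all twenty-four mice. We'll harvest at roughly 500 to 700 cubic millimeters, before ulceration and within our approved limits, then digest, enrich, freeze and check the test vial as planned.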